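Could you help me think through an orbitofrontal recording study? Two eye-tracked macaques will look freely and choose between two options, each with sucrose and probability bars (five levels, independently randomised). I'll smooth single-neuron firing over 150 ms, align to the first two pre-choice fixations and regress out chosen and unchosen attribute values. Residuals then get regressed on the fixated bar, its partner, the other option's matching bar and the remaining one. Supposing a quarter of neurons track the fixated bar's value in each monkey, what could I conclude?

The obvious reading is that a substantial minority of orbitofrontal neurons carry the value of whatever the monkey is currently looking at. A quarter is well above the roughly 5% expected at a conventional threshold, and you would have it in both animals.

What could undo this is that gaze isn't random. Monkeys tend to look at better bars and at the option they go on to choose, so a neuron that encodes chosen value and ignores gaze could appear to follow the fixated bar. For that to explain your result, however, the choice-related signal would have to survive your first regression, which removes the linear contributions of chosen and unchosen attributes. Some nonlinear remainder could persist, but it would be a small part of the original signal, linked to the fixated bar only through an imperfect looking preference. Your second regression also includes all four independently randomised bars, so the fixated one gets no credit simply for standing in for the others. If anything, removing choice-related variance first takes some real fixation coding with it, making your estimate conservative.

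The straightforward reading therefore holds. You could conclude that about a quarter of the sampled neurons encode the fixated attribute's value before the choice, beyond what chosen and unchosen values explain, and the other three coefficients will show how far the unfixated bars are represented alongside it.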